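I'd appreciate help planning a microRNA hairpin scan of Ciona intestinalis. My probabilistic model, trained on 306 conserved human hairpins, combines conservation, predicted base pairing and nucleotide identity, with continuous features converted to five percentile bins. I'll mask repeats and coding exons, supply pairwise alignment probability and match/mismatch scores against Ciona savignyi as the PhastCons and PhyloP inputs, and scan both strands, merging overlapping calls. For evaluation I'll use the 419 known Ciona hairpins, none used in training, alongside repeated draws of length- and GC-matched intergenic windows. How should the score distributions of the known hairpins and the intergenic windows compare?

Consider what a Ciona hairpin has to get through. It folds as it is transcribed, is cropped by Drosha, exported and cut by Dicer, much as a human precursor is. Those steps demand a long, mostly paired stem of about the same dimensions, so the pairing features you learned in humans should transfer. A typical intergenic window faces no such selection, and matching its GC content removes much of the chance that composition alone gives it a comparable score.

The main worry is whether one comparison species supplies enough conservation information. A single match says little, but your model accumulates evidence across dozens of positions. The two Ciona species are also deeply diverged, so neutral sequence often fails to align, while a shared microRNA tends to retain its mature arm nearly intact. To erase the separation, background would have to align about as well as those arms, and the structural signal would have to fail too. That is unlikely. Percentile binning helps with the change of scale, although match/mismatch values cannot fill five bins, so check how you handle ties and unaligned positions.

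A hairpin can also be processed perfectly well without having a recognisable counterpart in C. savignyi. Your 419 were not selected for conservation as the training set was, and many may be young or lineage-specific. These will depend mainly on their structure for a good score, while some conserved noncoding elements will score well by accident. That limits sensitivity at a strict threshold without reversing the comparison.

You should expect the known hairpins to score clearly higher overall than the intergenic windows, consistently across draws. Their distribution should be broad, with conserved hairpins best separated and poorly aligned ones overlapping background. Go ahead, report those two groups separately, and set your threshold from the Ciona background, since even a thin upper tail produces many calls across a genome.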